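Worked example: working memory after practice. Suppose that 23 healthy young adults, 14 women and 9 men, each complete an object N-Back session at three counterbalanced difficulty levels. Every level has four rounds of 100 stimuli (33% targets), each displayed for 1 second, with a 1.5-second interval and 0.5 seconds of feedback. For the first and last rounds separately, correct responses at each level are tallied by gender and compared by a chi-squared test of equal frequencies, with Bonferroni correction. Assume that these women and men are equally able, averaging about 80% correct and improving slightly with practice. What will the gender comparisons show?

From a participant's seat, a stimulus arrives every three seconds, a round lasts five minutes, and twelve rounds take an hour before breaks. Fatigue could offset some of the practice gain by the last round, but it would have to affect the genders differently to separate them. With equal ability and a slight net improvement assumed, each person gives about 80 correct responses per round, and a few more at the end.

The important step comes when those responses are pooled. Unequal group sizes are harmless when mean accuracies are compared, but a chi-squared test of equal frequencies expects each gender to supply half of all correct responses. Fourteen women supply about 1,120 and nine men about 720, against an expectation of 920 each. The statistic is 2 × 200²/920, or about 87, on one degree of freedom. Bonferroni correction for six comparisons raises the critical value only to about 7, so it offers no protection.

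The details barely matter. Counting only correctly detected targets gives roughly 370 against 238 and a statistic near 29. A difficult level with 60% accuracy across all trials still gives about 65. Practice raises both totals in proportion, which slightly increases the statistic. To erase the gap, each man would need about 56% more correct responses than each woman, which is impossible when the women score 80%.

The comparisons will therefore almost certainly show a highly significant apparent female advantage at all three levels, in both the first and last rounds, and it will reflect only the headcount. Expected frequencies in a 14:9 ratio would remove that bias, but would still treat responses from the same person as independent. The appropriate analysis compares each participant's proportion correct, or uses a mixed logistic model with gender, difficulty, round and a participant effect. That should show a slight practice gain and no gender difference beyond chance.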